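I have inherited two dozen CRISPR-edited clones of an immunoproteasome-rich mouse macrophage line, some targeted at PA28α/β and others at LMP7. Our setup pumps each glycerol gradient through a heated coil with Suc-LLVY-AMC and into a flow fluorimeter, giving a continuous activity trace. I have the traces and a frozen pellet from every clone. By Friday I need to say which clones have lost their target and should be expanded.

My first thought is to keep the clones with the smallest peaks. But what would a true knockout look like? Without PA28, the trace could be almost parental. Without LMP7, the cores would incorporate β5 and carry on cleaving. A continuous detector measures the same reaction as a plate assay, so it cannot resolve that ambiguity. I could end up throwing away my best clones.

The pellets have to decide this. I will lyse them all, load equal protein beside the parental line, and probe for PA28β and LMP7. I will add PA28α, since its selective loss could escape the β blot. Clones lacking the intended bands get expanded regardless of peak size.

Can I still use the traces? Only after running established knockouts of each kind and replicate wild types through this instrument. Published LMP7 effects point in different directions with no known explanation, and support for the PA28 result is slim. I will compare peak areas relative to wild type and see what exceeds our scatter. Any unusually weak clone also gets a core α-subunit blot, in case it simply has fewer proteasomes.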